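Seeing nearly every expected compound in a mass spectrometry run, you might assume that the software had kept everything important. Yet its intensity filter can preserve the main ions while removing their weak relatives, without which it cannot infer neutral masses. A filter tailored to conspicuous examples looks successful even as it discards a whole class of useful ones.

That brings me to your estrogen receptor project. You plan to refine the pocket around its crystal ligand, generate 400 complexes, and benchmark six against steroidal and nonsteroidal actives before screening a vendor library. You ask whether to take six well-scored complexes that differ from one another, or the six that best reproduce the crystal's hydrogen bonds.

Those hydrogen bonds would be your intensity filter, and pockets formed around unconventional poses your weak ions. Six convincing complexes could conceal the loss of the model that best recovers another chemical family. In class A GPCRs, an unconventional pose can give the best screener, and a near-native one can lose to the crystal. I can only suspect the same of a nuclear receptor.

The spectrometrist can switch the filter off, but you can't benchmark 400 models, so sample their variety. Keep about 25 by docking and protein-quality scores, with no required contacts. Cluster their interaction fingerprints into six groups and take each group's best, even if it stands alone. Dock actives and matched decoys into these and the crystal, see whether an unconventional model leads for either family, and confirm any gain on unused actives.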